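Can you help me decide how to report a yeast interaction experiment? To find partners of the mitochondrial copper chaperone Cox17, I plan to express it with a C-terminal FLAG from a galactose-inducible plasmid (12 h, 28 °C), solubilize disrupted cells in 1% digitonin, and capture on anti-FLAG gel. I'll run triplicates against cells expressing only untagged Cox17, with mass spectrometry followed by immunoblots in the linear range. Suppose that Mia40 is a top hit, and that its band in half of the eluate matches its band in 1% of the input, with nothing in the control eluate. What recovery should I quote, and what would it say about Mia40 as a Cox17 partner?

The arithmetic comes first. If half of the eluate matches 1% of the input, the whole eluate holds 2% of the input Mia40. This assumes that the input percentage refers to the amount of extract actually applied to the gel.

Following Mia40 from the cell, the first possible loss is at solubilization. Yeast Mia40 is anchored in the inner membrane, and any that digitonin fails to extract leaves with the pellet. Digitonin at 1% normally extracts it well, and the loss doesn't affect a figure quoted against cleared extract. Further Mia40 stays in the flow-through with uncaptured bait, leaves in the washes or remains on the gel. These losses could be severalfold, so the recovery cannot be read as the fraction bound in cells.

Mia40 can also change form. It imports and oxidizes Cox17 through a transient intermolecular disulfide, so on a nonreducing blot much of the captured protein could migrate as a larger adduct and be missed. Ordinary reducing sample buffer collapses it into one band and removes that concern.

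Finally, the complex could form after lysis, when overexpressed Cox17 that was never imported meets solubilized Mia40. The untagged control cannot reveal this. It could contribute substantially to the amount recovered, but it is unlikely to create a false partner, since Cox17 is an established Mia40 substrate. Blocking thiols with N-ethylmaleimide before and during lysis would limit new disulfide formation.

The figure to quote is about 2% of input Mia40, with the mean and spread of the triplicates, from reducing blots and with none detected in the control. It supports a specific association with overexpressed Cox17-FLAG, most plausibly as its import receptor and oxidase. A small recovery suits a transient interaction with an enzyme serving many substrates. It does not establish a stable complex, native occupancy or a role in copper transfer.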